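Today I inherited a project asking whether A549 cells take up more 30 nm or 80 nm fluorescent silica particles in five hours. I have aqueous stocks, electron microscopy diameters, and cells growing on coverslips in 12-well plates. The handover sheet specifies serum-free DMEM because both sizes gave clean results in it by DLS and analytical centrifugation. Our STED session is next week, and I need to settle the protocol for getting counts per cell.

The words "serum-free DMEM" are what stop me. Those clean results tell me nothing about silica touching a membrane, where it can collect into agglomerates micrometres wide. Washing will not reliably shift them. I would be choosing between saturated detectors and excitation too weak to reveal individual particles, with no minima for the watershed to follow. The whole session could yield no counts, so I am putting serum back and letting the cell images decide whether dispersion is adequate.

1. I will match the sizes by number using N = C/(ρπd³/6), where C is mass concentration, d is diameter, and ρ is 1.8 g/cm³. For 9 × 10¹⁰ particles/mL, I need about 2.3 µg/mL of the small particles and 43 µg/mL of the large ones.

2. Just before use, I will dilute each stock into DMEM containing 10% fetal bovine serum and exchange each well's medium for 1 mL. Five hours in the 37 °C CO₂ incubator will be followed by two washes and fixation.

3. I will inspect a pilot for each size. DLS cannot substitute, particularly as serum proteins can mask the smaller particles, and our surface chemistry may behave differently. Large clumps mean trying a lower dose. A lactate dehydrogenase assay will tell me whether membranes are intact.

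4. Once I see discrete spots, I will collect full stacks at 30 nm per pixel and 130 nm per slice. After deconvolution, Otsu thresholding, and watershed, I will keep objects entirely inside the filled membrane mask.

5. I will list objects and estimated particles separately, since 75 nm resolution can hide several small particles in one spot. For width w, the chain, sheet, and sphere estimates are w/d, 0.91(w/d)², and 0.74(w/d)³. Blur and bleaching make these approximate.

My conclusion will cover uptake in serum only, as uptake without it may be higher.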